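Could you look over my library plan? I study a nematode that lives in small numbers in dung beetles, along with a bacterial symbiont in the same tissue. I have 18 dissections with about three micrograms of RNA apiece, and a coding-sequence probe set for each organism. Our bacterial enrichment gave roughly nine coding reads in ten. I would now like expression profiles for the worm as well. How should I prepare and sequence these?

The usual plan captures both organisms from one total RNA library, but it assumes unbaited rRNA washes away, which bacterial success cannot guarantee for worms. Multimapping rRNA may leave only 20-30% of worm-mapped reads usable, and lightly colonized beetles fare worst.

Divide your RNA. Keep one portion unselected for the bacterium, and poly(A)-select the other before worm capture, anticipating about half coding. Order reads equal to desired counts / (worm-mapped fraction × coding fraction), plus extra for duplicates. Reports are mixed, so first check rRNA in your sparsest sample without discarding multimappers.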